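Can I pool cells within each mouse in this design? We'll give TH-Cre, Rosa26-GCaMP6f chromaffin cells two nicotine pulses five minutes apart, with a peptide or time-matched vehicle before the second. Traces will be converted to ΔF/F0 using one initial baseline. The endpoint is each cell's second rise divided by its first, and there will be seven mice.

Most people would ask about receptor desensitisation, but your time-matched vehicle accounts for that. The subtler issue is normalising to a baseline that includes the specimen's own light, which compresses responses wherever the probe is sparse. TH-Cre labels chromaffin cells unevenly, even with Rosa26, and the barely fluorescent ones give about sevenfold smaller F/F0 peaks with normal kinetics, probably through autofluorescence. This misleads when amplitudes are compared between cells, which is a reason to consider Sox10-Cre for such work.

Your cells may well be affected, but your endpoint isn't. Both rises come from the same cell and are divided by the same F0, so the compression cancels, provided you measure each from the level just before its pulse and use the vehicle runs to check for bleaching, to which dim cells are prone. A rise that halves gives 0.5 in a dim cell or a bright one. Keep your driver, average the cells' ratios within each mouse and treatment, and compare peptide with vehicle using mice as replicates.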